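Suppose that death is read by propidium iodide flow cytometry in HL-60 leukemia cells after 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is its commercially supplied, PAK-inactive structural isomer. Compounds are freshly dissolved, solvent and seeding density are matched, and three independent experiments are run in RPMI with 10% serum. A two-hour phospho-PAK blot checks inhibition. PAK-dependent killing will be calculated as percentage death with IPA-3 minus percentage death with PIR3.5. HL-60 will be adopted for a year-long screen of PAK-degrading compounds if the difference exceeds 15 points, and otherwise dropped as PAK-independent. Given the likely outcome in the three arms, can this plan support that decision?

Fresh solutions, matched solvent and matched density deal with storage decay and culture differences, so the main question is what happens to each compound after you add it.

Both enter medium containing serum albumin, whose free thiol can react with a disulfide and consume some of the dose. Your two-hour blot will show whether enough IPA-3 survives to inhibit PAK initially, although not whether inhibition lasts for 48 hours. Inside the cell, PAK is only one possible partner. Glutathione is present at millimolar levels, alongside many protein cysteines, so thiol exchange and redox cycling can stress cells independently of PAK.

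PIR3.5 retains that disulfide, and being inactive against PAK does not make it harmless. At 20 µM for two days, I would expect low death with vehicle and a real possibility of substantial death with both compounds, although the amounts remain to be measured.

You might reasonably answer that this shared toxicity is exactly what the subtraction removes. But that requires the isomers to have equal off-target toxicity, and PAK-dependent death to add on top of it. Rearranging the molecule can change its reactivity, uptake and reduction products, and a cell can only die once. If PIR3.5 killed 80%, for example, and PAK inhibition independently killed half the remainder, IPA-3 would give 90%. You would see ten points and discard a strongly PAK-dependent line. Conversely, slightly greater chemical toxicity from IPA-3 could produce more than 15 points with no PAK contribution. The blot cannot distinguish these cases, because it shows inhibition without showing why cells died.

The readout could compress the difference further, since cells that die early may fragment and leave the propidium iodide analysis as debris. Three repeats would reproduce these biases. Your eventual degraders will also remove PAK's scaffolding functions, which an inhibitor may leave intact.

This plan therefore cannot support either adopting or dropping HL-60. Base the decision on inducible depletion of the group I PAKs your degraders will target, measuring death and absolute viable cell counts. Confirm protein loss by blot, and check that a depletion-resistant PAK rescues any killing before you commit the year.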